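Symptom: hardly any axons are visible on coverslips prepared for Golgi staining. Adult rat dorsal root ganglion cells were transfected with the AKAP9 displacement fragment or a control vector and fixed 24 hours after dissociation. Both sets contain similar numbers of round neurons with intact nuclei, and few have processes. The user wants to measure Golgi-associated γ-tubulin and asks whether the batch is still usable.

Action: proceed with the staining. Missing axons are suspicious when fragment-expressing neurons have been filmed for days, since declining viability then mimics blocked initiation and marked CRISPR knockout is needed instead. This batch was fixed at 24 hours, early enough for the fragment to serve well. Axons usually only begin to emerge at 24–30 hours, so round cells in both groups are expected. Label GM130 and γ-tubulin, measure the Golgi signal in transfected neurons, and compare it with controls fixed at the same time. No change of construct is required.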